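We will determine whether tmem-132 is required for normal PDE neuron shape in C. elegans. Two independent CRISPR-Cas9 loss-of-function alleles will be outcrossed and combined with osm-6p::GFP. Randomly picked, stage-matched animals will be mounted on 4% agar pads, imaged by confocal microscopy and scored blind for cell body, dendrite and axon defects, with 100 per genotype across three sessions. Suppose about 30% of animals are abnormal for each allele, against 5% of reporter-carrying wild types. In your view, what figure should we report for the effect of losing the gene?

My first thought is whether the preparation itself could deform PDE. Coverslip pressure, a drying pad or prolonged exposure to an anaesthetic such as azide can bead or distort neurites. But wild types get the same treatment and reach only 5%, background included. Mutants would need to be far more fragile to make up the gap, and brief mounting is unlikely to create ectopic branches or misrouted axons.

Next I wonder about the label. A GFP transgene can stress neurons, and osm-6p also lights up other ciliated cells. However, this is soluble GFP carried by every genotype, and PDE sits recognisably in the posterior body, away from the crowded head and tail neurons. I see no particular reason to expect a strong interaction with the mutation. Stray Cas9 edits worry me even less, since two independent, outcrossed alleles agree.

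I would report an increase of about 25 percentage points in animals with abnormal PDE morphology, from 5% to 30%, with a rough 95% interval of 15 to 35 points for each allele. That is about sixfold, though the ratio is imprecise because it rests on five abnormal controls. I would conclude that tmem-132 is required for normal PDE shape, with incomplete penetrance.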